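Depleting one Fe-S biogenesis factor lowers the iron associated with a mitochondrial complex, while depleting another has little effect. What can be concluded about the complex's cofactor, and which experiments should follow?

The result suggests an Fe-S cluster, but establishes neither its presence nor its type. Interpretation depends on where the factors act. Dependence on a core component such as NFS1 or ISCU, but not on ISCA1, ISCA2 or IBA57, favors [2Fe-2S], because the latter are needed for mitochondrial [4Fe-4S] assembly. Dependence on one of those late factors is consistent with [4Fe-4S], but a [2Fe-2S] complex such as the mitoribosome can also need them, probably through a [4Fe-4S] assembly protein.

The negative result is the weaker half, since residual protein, redundancy or slow turnover can hide a requirement, or the factor may serve other clients. If it is a core factor, its depletion also loads mitochondria with iron, which can copurify with a large complex and keep counts flat or raise them despite cluster loss. The positive result could also be indirect, reflecting loss of the complex or impaired heme synthesis.

First confirm that both depletions worked functionally. Lipoylation and mitochondrial aconitase activity report on [4Fe-4S] supply, while ferrochelatase stability in mammalian cells reports on [2Fe-2S]. Then repeat the iron measurement, normalizing to recovered intact complex. Carryover varies between labs, so check lysate iron and an untagged control for each depletion, and distrust the comparison if either rises. Rescue with an RNAi-resistant construct, and test a second factor from each branch.

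Next, test specificity by depleting the candidate ligating subunits, which should leave cellular iron unchanged, and blot for assembly. Then mutate the candidate ligands and look for iron loss from a complex that still assembles. Identifying the cofactor ultimately requires a structure, or anaerobically purified material for iron and acid-labile sulfide analysis, UV-visible spectroscopy and EPR. Examine reduced samples too, since both common cluster types are EPR silent in their 2+ states. Mössbauer spectroscopy is the most decisive option if material allows.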